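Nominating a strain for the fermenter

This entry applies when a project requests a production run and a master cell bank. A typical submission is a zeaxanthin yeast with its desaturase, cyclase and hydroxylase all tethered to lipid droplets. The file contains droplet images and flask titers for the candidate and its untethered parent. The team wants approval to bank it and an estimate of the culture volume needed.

Settle the strain before sizing the run. Tethered proteins appear to compete for droplet surface, so a candidate that beats its parent may still fall well below a single fusion.

1. Request strains with one tethered enzyme each, because cumulative builds confuse crowding with enzyme damage. Begin with the enzyme whose substrate most prefers oil. Where all substrates are oily, as here, try each.

2. Test the leading enzyme facing inward and facing the cytosol, since orientation can alter substrate access. Enzymes with water-soluble substrates should face the cytosol.

3. Verify location by microscopy and orientation by proteinase K digestion of gentle lysates. Inward cargo should remain detectable on a blot.

4. Combine only helpful fusions. Grow them beside the candidate, parent and best single fusion. This comparison matters most, because co-anchoring costs yield in some labs' systems and not in others.

5. Blot each fusion alone and combined. Reduced abundance suggests crowding, particularly if oleic acid recovers some titer.

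6. Bank the best reproducible producer. Estimate volume as required mass ÷ (titer × recovery fraction), and confirm at pilot scale, since flask titers may not transfer.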